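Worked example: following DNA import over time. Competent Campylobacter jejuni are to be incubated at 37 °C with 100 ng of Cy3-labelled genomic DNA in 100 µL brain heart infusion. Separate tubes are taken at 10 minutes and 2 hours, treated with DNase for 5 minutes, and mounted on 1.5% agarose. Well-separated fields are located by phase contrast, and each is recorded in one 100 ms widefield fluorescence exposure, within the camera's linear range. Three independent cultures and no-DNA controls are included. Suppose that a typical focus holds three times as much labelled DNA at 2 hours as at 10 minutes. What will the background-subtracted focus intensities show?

I need to know whether light output stays proportional to the DNA in a focus. Bleaching comes to mind first. Under ordinary widefield illumination, Cy3 fades over roughly seconds to tens of seconds, so 100 ms costs a few percent at most. Fields are found by phase contrast and exposed once, so both time points lose the same fraction, which cancels in the ratio.

Could crowding quench the dye? Assuming roughly one dye per 50 base pairs, 20 kb carries 400 dyes. In a periplasmic patch about 200 by 200 by 20 nm, they sit roughly 13 nm apart, or 9 nm with triple the DNA. Strong quenching needs near contact, around 1 to 2 nm, so I expect little loss. The camera is linear, so that won't compress the difference either.

The five-minute DNase step is short beside the 110 minutes between samples, and it treats both alike, removing exposed DNA while sparing imported material.

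I therefore expect the background-subtracted intensity, integrated over a typical focus, to be about three times higher at 2 hours than at 10 minutes, with a broad spread among individual foci and no comparable foci in the no-DNA controls.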